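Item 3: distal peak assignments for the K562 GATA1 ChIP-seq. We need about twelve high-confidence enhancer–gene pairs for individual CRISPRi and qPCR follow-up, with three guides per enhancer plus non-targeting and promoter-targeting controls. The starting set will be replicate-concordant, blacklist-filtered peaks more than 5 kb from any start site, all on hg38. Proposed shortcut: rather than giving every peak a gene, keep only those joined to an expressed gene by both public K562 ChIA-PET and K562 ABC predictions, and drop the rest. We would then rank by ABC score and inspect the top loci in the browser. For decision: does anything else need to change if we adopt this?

A GATA1 peak records that a stretch of DNA was enriched with the protein. ChIA-PET adds that the region was captured near a promoter, and ABC estimates its contribution from activity and contact. The intended meaning is that this element controls this gene. None of the three shows that silencing the element lowers the transcript, but that is exactly what the CRISPRi and qPCR will test. So I only need the filter to supply about twelve good bets.

The obvious cost is that it discards real enhancers. ChIA-PET misses contacts and favors those involving its target protein, while ranking by ABC favors strong, often nearby elements. That would matter if the aim were to describe GATA1 targets across the genome or estimate what fraction of peaks function. For a short follow-up list, missed pairs cost little, and a lean toward large effects helps qPCR detect them.

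I also wonder how much the agreement is worth, since both sources reflect contact and active chromatin. They are not independent confirmations. Still, nobody is calculating a probability from their overlap, and requiring both remains a sensible way to enrich for true pairs. Could it leave too few? That seems unlikely with a factor that binds thousands of distal sites in K562, and any shortage would be evident as soon as the list was made.

Mismatched biology is largely ruled out because both resources come from the same cell line and the gene must be expressed. Replicate concordance and blacklist filtering deal with the usual spurious peaks. Direct spread of repression into a promoter could mimic an enhancer effect, but the 5 kb exclusion reduces that risk, and the planned browser inspection will expose awkward loci. Three guides help separate a real effect from one guide's quirks, while the promoter controls show whether knockdown of each gene is detectable.

My decision on item 3 is to adopt the shortcut as proposed, rank the surviving pairs by ABC score and take the best twelve or so forward after inspection.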